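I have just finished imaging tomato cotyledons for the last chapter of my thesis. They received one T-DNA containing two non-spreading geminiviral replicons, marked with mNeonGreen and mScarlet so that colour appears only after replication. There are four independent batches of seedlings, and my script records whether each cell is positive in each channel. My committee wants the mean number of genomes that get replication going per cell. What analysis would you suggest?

Most people would first turn the double-positive percentage into a Poisson mean, taking the colours as equally likely. However, even replicons on one T-DNA can found unevenly, and the resulting shortage of doubles can cut that estimate by half.

Have your script output three numbers per batch: G for green only, R for red only and B for both. Provided founders are independent and Poisson, compute a = ln(1 + B/R) for green and b = ln(1 + B/G) for red. Give your committee a + b as the founder mean and a/(a + b) as the measured green share.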